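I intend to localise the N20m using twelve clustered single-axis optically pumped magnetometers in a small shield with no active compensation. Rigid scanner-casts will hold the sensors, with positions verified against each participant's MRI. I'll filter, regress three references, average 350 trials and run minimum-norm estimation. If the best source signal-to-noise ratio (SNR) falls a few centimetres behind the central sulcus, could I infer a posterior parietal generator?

Coregistration is the usual suspect, but your verified sensor positions make an error that large unlikely. What catches my attention is that the pipeline stops before removing background shared by all detectors. People often leave such background because it overlaps their signal. But when it dominates, the place with the best ratio can reflect where noise is weakest as much as where signal arises.

In your shield, substantial near-uniform interference can survive reference regression. With this kind of array, leaving it in can lower SNR and displace the maximum backwards, although that direction is specific to the setup. You could mistake a processing effect for anatomy.

Before interpreting the location, add first-order homogeneous field correction after regression. It may halve your sensor amplitudes while improving both SNR and localisation, so don't reject it for shrinking the traces. Exclude bad channels first, project the three uniform components out of both data and lead field, and lower the rank by three. Compare the two versions on the same trials, and check the lead-field norms to make sure that neither maximum lies where the array is barely sensitive. If correction raises SNR across participants and brings the maximum to the central sulcus, keep it and drop the parietal claim.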